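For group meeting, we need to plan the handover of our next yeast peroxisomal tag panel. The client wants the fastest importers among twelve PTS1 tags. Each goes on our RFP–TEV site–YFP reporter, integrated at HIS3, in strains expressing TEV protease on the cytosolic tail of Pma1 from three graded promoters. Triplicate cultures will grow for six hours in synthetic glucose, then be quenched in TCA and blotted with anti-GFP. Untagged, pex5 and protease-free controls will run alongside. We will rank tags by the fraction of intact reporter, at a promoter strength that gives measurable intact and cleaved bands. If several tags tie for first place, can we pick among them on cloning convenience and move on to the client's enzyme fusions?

A tie is only useful to us if the assay could have separated the tags. We are running a race between import and cleavage, which works as long as the protease meets the reporter in the cytosol and cannot reach it afterward. Anchoring TEV to Pma1 keeps it facing the cytosol and makes it very unlikely to ride into peroxisomes with the cargo. TCA should stop cleavage before lysis mixes the compartments.

Does confining the protease to the cell surface spoil the race? A soluble reporter crosses a yeast cell in about a second or less, so it should sample the membrane many times before import. Pma1 tends to stay in mother cells, so young daughters may cleave less, but that should affect all twelve tags similarly. It could distort an absolute import rate, though we see little reason for it to reorder the tags. The cleaved YFP keeps its PTS1 and can still be imported, but it remains the smaller band wherever it ends up.

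The obvious false tie would come from every good tag escaping cleavage completely. Our three promoter strengths, and the requirement that both bands be measurable, already address that. The untagged and pex5 controls show how much reporter survives without import, and the protease-free control reveals unrelated breakdown. If the leaders share a limit set by the import machinery itself, that is still a real tie at this expression level.

We are less sure that the order will carry over to the client's enzymes, since folding, oligomerization and the residues next to the tag can affect Pex5 binding. More work on the fluorescent reporter would not settle that, however, and the fusions will.

So we run the panel as planned. If several tags tie within replicate scatter with both bands measurable, we report them as indistinguishable in this assay, choose the easiest to clone, and start the enzyme fusions.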